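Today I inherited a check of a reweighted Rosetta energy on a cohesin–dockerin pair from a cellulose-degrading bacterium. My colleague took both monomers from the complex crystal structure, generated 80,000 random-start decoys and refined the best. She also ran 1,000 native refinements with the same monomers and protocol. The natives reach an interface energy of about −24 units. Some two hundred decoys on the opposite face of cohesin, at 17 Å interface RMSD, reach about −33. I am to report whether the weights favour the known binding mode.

My first thought is whether the search was strong enough. Random-start docking misleads when it finds nothing below the native, because the native begins inside its funnel while competitors must be hit by luck. In that situation I would generate competitors by replica exchange before believing a pass.

Here, though, the search has already reached a populated basin about nine units below the native. Further sampling could uncover more such basins, but it could not remove this one. The ordinary reading of the plot holds, and I can finish with the data I have.

1. I'll confirm from the logs that both sets used identical weights and refinement settings, with interface energy calculated as the complex minus the separated partners.

2. I'll check that interface RMSD uses the right chains and residues, and that the distant cluster is not a symmetry-equivalent copy of the known arrangement.

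3. I'll plot interface energy against interface RMSD for both sets together. The gap should be clear relative to the scatter among the best native refinements.

4. I'll inspect several of the low decoys to confirm that they share one binding mode and that the files are intact.

5. I'll look over the refined natives for leftover clashes. With a fixed backbone, a native can score poorly because binding needs movement. That is an unlikely explanation here, since the monomers already have their bound conformations.

6. If those routine checks hold, I'll record a failure for this complex and save the false poses. Comparing their individual energy terms with the native's should help show which weights deserve attention.

The report will say that these weights favour a non-native mode on this target. It won't claim that we have found the deepest false basin, and the verdict doesn't require that. There is no reason to spend cluster time on replica exchange to answer this question.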